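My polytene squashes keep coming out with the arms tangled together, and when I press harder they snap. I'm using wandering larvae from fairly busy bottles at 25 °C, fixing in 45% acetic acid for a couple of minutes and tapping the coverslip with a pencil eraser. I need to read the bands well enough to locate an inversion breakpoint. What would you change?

Start with better larvae, since crowding gives thin, fragile chromosomes. Then spread the arms fully before applying any pressure.

1. Grow 20 to 30 larvae per well-yeasted vial at 18 °C and pick fat wanderers.
2. Remove the fat body, fix as usual, then transfer to about 15 µl of lactic acid, water and acetic acid (1:2:3), which softens the glands. Never let them dry.
3. Tap lightly with a needle handle while the coverslip still floats, checking under phase contrast. Persistent tangles suggest too little liquid or overfixation.
4. Once the arms separate, press straight down through filter paper. Sideways slip snaps them.

If bands are faint, use lacto-aceto-orcein. For mapping, cross to a standard-sequence stock and read the breakpoints at the base of the heterozygote's inversion loop.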